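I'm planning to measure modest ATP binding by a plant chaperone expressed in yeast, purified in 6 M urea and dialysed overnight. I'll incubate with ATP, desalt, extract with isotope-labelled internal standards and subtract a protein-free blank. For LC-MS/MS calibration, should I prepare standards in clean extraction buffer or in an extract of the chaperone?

Best answer: Most people would worry about ion suppression, but your labelled standards should compensate for that.

Look instead at the assumption that everything detected came from what you supplied. When a specimen can contribute to its own signal, the outside contribution gets exaggerated. Coral eggs set out to detect sperm from other colonies, for instance, can be fertilised by their own parent even when sealed controls show nothing.

Your chaperone might bring its own ATP. That would inflate apparent binding, and in extract-based standards it would hide in the intercept. One bacterial protein retains traces of ATP and ADP after urea and extensive dialysis, probably from its host. For yours, this is only a suspicion, but a protein-free blank cannot test it.

Use the buffer, once verified nucleotide-free. Then take same-batch chaperone through the procedure without ATP, alongside buffer alone, injecting solvent blanks first to exclude instrument carryover. Any retained nucleotide should appear there. Unless it is negligible beside your signal, subtract it, per recovered monomer, from the occupancy measured with ATP.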